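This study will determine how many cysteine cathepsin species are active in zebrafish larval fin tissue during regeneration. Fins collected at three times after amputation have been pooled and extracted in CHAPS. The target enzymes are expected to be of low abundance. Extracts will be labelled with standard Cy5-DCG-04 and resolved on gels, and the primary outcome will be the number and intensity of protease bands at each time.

Band counts will use probe converted to its free acid, because the supplied ethyl ester can produce mostly nonspecific bands that inflate counts and conceal scarce enzymes. Immediately before use, 100 µM probe will be incubated for one hour in 10 mM NaOH and 10% DMSO, then diluted to 1 µM in extract buffered at pH 5.5 with DTT. Only bands blocked by 10 µM E-64 will be scored. Since the benefit is unconfirmed for this tissue, we will first compare both forms on one equally loaded gel, with and without inhibitor.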